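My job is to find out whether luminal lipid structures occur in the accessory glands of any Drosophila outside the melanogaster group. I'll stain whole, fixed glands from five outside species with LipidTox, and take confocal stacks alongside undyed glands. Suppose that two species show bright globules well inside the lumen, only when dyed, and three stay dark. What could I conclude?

Autofluorescence is the obvious worry, but it would appear in the undyed glands too.

I'm also relying on a probe crossing an unbroken layer, and samples that admit it poorly can look empty. Gland walls do exclude lipid dye in some species, which is why claiming absence takes puncturing, a second dye and label-free imaging. Any of my three dark species could be affected.

But exclusion only hides structures, so it can mislead me only if my conclusion rests on a negative. I've been asked whether any outside species has them. Two clear positives answer that, and the answer would be the same if the true count were five.

I'll run the whole mounts as planned, with no puncturing. Given that result, I'd report that the structures occur outside the group, name the two species, and leave the other three as unknown.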